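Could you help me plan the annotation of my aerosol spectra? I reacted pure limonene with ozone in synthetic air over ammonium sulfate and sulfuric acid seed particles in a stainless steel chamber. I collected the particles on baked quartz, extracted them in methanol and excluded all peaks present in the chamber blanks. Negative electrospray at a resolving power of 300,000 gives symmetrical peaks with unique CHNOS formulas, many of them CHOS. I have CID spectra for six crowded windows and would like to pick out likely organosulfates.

The mass difference between a singly charged precursor and its product is the mass of what was lost, and a loss can contain only elements that the parent had. That makes losses a useful check on field samples, where unresolved ions with P, Cl or F may sit beneath a CHOS assignment. Your particles formed from limonene, ozone, air and sulfate seed, and you have excluded the background. Those ingredients supply only C, H, N, O and S, so ordinary subformula annotation is the right plan.

1. Recalibrate each spectrum using known ions or predictable CO₂ and H₂O losses.
2. Assign products as subformulas of the precursors in their window, with a tolerance set by your standards.
3. Look for HSO₄⁻ at m/z 96.9601, if your scan range reaches it, and for loss of SO₃ at 79.9568 Da.
4. Report CHOS precursors supported by these signals as putative organosulfates.

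Where several sulfur precursors share a window, say that the source of HSO₄⁻ is ambiguous. Distinguishing isomers will require separation and standards.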